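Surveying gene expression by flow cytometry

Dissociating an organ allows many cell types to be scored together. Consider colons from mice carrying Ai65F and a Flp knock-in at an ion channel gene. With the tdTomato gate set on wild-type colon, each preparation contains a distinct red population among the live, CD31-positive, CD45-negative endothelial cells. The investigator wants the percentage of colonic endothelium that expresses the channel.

Reporting the red percentage could assign the channel to cells that never expressed it. Gut vessels in Ai65F can make tdTomato without Flp, and wild-type tissue, having no reporter, cannot reveal this. Regard the population as probable background.

Run reporter-only colon with matching copy number, digestion and gates. The evidence is only qualitative, so there is no standard percentage to subtract. If both genotypes contain the population, do not attribute it to the gene. Measure channel transcripts in both red and dark cells, since a cross can also miss most expressing cells in a given tissue.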